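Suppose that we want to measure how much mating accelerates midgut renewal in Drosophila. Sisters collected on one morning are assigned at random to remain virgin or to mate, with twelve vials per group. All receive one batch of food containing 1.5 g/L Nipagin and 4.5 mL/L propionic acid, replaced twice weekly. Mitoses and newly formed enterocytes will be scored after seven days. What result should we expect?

Differences in age or genetic background are the usual concern, but randomising sisters of the same age deals with both. Less obvious is that the two groups do different things to their surroundings. A shared medium is only certain to be alike on the day it is dispensed. If one group keeps it in good condition and the other lets it deteriorate, the comparison includes the effects of that deterioration.

Here the mated females produce larvae, which work the surface and probably limit microbial growth. Virgins produce none. Since microbial stress can raise gut mitoses severalfold, the baseline may climb as far as the treated value. The expected increase with mating could shrink, vanish or reverse, and twelve similarly affected vials would merely make the wrong answer look precise.

Standard preservatives do not reliably keep virgin vials free of slime, so inspect the food before believing a null result. Run virgins at the planned density, temperature and transfer interval, checking daily for a sticky or mucous film. If one forms, double Nipagin to about 3 g/L for both groups, match the solvent, and transfer every one or two days. This dose rests on practical experience, so confirm that surfaces stay clean and that survival and egg laying are normal. Unstressed virgins should show few mitoses and little replacement at one week.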